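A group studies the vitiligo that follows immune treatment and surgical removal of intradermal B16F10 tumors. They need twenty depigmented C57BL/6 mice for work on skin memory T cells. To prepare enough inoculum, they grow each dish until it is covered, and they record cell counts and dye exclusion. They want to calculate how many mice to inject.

Work backward from the endpoint. If a fraction t of mice develops usable tumors, and a fraction v of those depigments, the number to inject is N = 20/(t × v).

Treating these fractions as constants assumes that all live cells are equivalent. However, B16F10 cells at 80–100% confluence turn dark and dendritic, probably by differentiating, and establish tumors poorly. Vitiligo induction suffers in turn. Their membranes remain intact, so dye exclusion misses the change.

It follows that the culture must be corrected before N is calculated. Begin with a fresh thaw, and keep all three to five passages below 80% confluence. Because darkening accompanies crowding, each spin provides a check: continue with gray or white pellets, and replace any culture that pellets black.

Then inject 2 × 10^5 viable cells, provisionally set t to 0.9, and take v from your own experience with pale batches. Confirm on day 4 that over 90% of mice have tumors exceeding 2 mm. No reliable correction factor exists for black batches, because the evidence supports only the direction of the effect.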